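When you remove cells by a marker, what else goes with them? Mouse geneticists use Trpv1-Cre to eliminate pain and temperature neurons. However, some position-sensing neurons serving the back express Trpv1 in the embryo, and inspecting leg muscles won't reveal their loss. A marker's specificity is known only for the places and stages examined.

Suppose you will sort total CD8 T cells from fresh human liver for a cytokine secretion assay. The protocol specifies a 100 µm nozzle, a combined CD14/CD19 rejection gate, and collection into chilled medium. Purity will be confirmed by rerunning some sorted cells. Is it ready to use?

Again, removal depends on a label that wanted cells may share.

| Role | Mouse | Liver |
|---|---|---|
| Label | Trpv1-Cre | CD14 |
| Intended target | Pain and temperature neurons | Monocytes |
| Bystander | Back position sensors | Some CD8 T cells |
| Falsely reassuring check | Leg muscles | Sort purity |

Unlike the neurons, the T cells apparently acquire their label from neighbours, so look for surface protein, since RNA may be absent. They are potent cytokine producers, so a pure sort could still understate yield and secretion, differently for each donor.

Revise the protocol first:
- Stain CD14 in a separate colour, after Fc blocking.
- Exclude myeloid cells using scatter, strict singlets and CD3.
- Measure the CD14-positive fraction against a fluorescence-minus-one control, because some laboratories find few of these cells.
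- Collect CD8 T cells whatever their CD14 staining.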